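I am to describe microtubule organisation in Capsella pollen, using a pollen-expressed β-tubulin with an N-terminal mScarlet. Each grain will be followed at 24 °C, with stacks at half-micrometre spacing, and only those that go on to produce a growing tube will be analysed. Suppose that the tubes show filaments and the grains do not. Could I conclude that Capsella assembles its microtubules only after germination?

Dead grains would be the first objection, but every grain I analyse will have grown a tube. The weaker link is letting a subunit label's success at one stage vouch for it at another. Its division between polymer and cytoplasm need not stay constant, and where the free share dominates, real filaments vanish into the glow.

My tubes therefore cannot serve as the positive control for my grains, and I could invent a developmental switch. In the related Arabidopsis, tubulin fusions can label tubes yet miss arrays in grains, even under native promoters in matching mutants. The cause is unproven and laboratories disagree on the outcome, so in Capsella I can only suspect it.

I will settle this by staining hydrated wild-type grains with anti-β-tubulin. If arrays appear, I will try LAT52-driven MAP4 microtubule-binding domain with an N-terminal mCherry. Unlike EB1 fusions, it labels both stages in Arabidopsis, where moderate expression preserves germination, growth and fertility. I will retest those traits in a moderately fluorescent Capsella line, and require grains and tubes to resemble the stained samples without extra bundling.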